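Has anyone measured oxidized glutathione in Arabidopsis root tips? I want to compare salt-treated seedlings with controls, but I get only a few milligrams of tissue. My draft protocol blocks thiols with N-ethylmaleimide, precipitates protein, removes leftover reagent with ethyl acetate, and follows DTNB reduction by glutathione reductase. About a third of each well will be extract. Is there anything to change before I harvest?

Yes, swap the solvent. At that loading, ethyl acetate extraction can wipe out most of the reductase activity. Even dichloromethane sacrifices about half, with chloroform somewhat worse. Treating your standards likewise fixes the calibration but leaves the signal feeble.

Instead, shake the acid supernatant with five volumes of 1-octanol, spin, and remove the upper layer, for three rounds altogether. Roughly 95% of the activity should survive, without any drying. Give standards the same washes. This approach was developed for blood, so confirm repeatability and recovery of added disulfide in your roots.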